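One altered base under a primer can make a person with four copies of a gene appear to have three. In a copy-number test based on a PCR ratio, the affected copy simply fails to amplify. Every repeat gives the same tidy whole number, and every repeat is wrong.

Bacterial genomes with extreme GC content offer another case. Assemblers that begin with short reads can leave out entire gene clusters, even with hundreds of reads covering the average position. Library bias or collapsed repeats may be responsible. Both methods lose particular sequences consistently, so piling up data makes an incomplete answer look secure.

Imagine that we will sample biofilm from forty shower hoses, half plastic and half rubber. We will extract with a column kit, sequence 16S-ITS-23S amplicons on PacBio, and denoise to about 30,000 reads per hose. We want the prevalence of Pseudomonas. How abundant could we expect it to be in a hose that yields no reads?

We are again judging what exists by what a single procedure returns. Pseudomonas corresponds to the uncounted copy or omitted cluster, and our 30,000 reads to the reassuring coverage. Sampling theory offers a ceiling of 3/N, or 0.01%. But the real bound is about 3/(N × r), where r is relative recovery, and r can approach zero. Prevalence would then read low.

This kind of profiling can miss a genus at 10% or more, even while finding it in the next sample. Neither depth nor positive hoses supply a ceiling. Labs report mixed results, and we can't assume a primer mismatch, because the cause hasn't been established.

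Check your own workflow with a mock community of plumbing strains. Then run the negative extracts through short-read V3–V4 sequencing, with known positives and blanks. A signal clearly above the blanks marks a false negative. Otherwise, use that assay's validated detection limit.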